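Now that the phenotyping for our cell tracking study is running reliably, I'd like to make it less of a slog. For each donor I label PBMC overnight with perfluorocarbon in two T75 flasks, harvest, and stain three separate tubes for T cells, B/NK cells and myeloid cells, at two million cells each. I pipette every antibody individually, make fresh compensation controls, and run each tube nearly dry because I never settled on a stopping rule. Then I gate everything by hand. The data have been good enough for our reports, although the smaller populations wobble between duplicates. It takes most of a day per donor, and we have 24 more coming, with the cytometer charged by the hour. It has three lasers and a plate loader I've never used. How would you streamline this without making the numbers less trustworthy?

I'd move to one combined panel, stained from a master mix and run on the plate loader with a fixed stopping rule.

First, check the wobble in your existing files. Counting error is about 10% at 100 events and 5% at 400. If myeloid duplicates vary much more than their counts predict, suspect harvesting or gating, because perfluorocarbon-loaded monocytes may stick to flasks, lose surface CD14 or rise in side scatter. Overnight labeling can cut the CD14+ fraction roughly tenfold, even on low-attachment plastic. On two or three donors, compare absolute monocyte recovery with an unlabeled culture, adding CD33 to find CD14-dim cells, since consistent losses won't show in duplicates or viability.

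1. Shrink the culture. Unless you need cells for imaging, label about five million in low-attachment wells at the same cell and tracer concentrations. Harvest with a timed cold EDTA step and check the wells for leftover cells.
2. Combine the tubes. CD45, CD3, CD4, CD8, CD19, CD56, CD14, CD16, HLA-DR and viability fit most three-laser instruments. Use two panels if detectors are limiting.
3. Stain one to two million cells per well in a 96-well plate with Fc block. Make one titrated cocktail each day with 10% extra.
4. Stop on your rarest reported population, which may be monocytes, so take frequencies from your labeled files. Aim for 1,000 events, accept 400, and set a volume cap. For a 0.5% population, 200,000 live cells is enough.
5. Reuse compensation with fixed settings and daily QC beads. Repeat it after servicing, a new tandem dye lot or visible drift.
6. Batch four to six donors if arrivals allow. Try the loader on spare cells first, checking mixing, dead volume and carryover. For single donors, tubes may be just as quick.
7. Gate offline with a template, leaving generous scatter limits and reviewing each donor. A frozen reference aliquot in each batch will reveal drift.

Before switching, run the old and new methods in duplicate on two or three donors, with acceptable differences agreed beforehand. If the new harvest recovers more monocytes, record the change and analyze earlier myeloid results separately.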